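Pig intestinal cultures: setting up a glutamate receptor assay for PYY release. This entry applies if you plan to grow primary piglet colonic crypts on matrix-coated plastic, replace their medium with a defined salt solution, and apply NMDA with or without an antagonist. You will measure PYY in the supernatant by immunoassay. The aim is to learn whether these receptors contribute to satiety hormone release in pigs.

The problem to anticipate is empty wells. Leaving out Mg²⁺ is the standard way to unblock NMDA receptors, but established adherent gut crypts can detach rapidly in such buffer. Treat this as something to check in your pig preparation, since its reach across coatings and buffers is unsettled.

1. Reserve three sets of replicate wells. Mark fields and count the attached crypts.
2. Keep one set in warm medium. Take the others through every wash and incubation, one with no MgCl₂ and one with 1.2 mM. Match temperature, pH and handling.
3. Recount the same fields, and divide each final count by its starting count.
4. If crypts hold in both buffers, confirm viability and secretion, then omit Mg²⁺.
5. If both buffers lose more than the medium controls, correct temperature, pH, coating or washing, and retest. Cold washes can soften Matrigel, and bicarbonate buffer can turn alkaline outside CO₂.
6. If only the Mg²⁺-free wells lose crypts, first try 1.2 mM in both washes and stimulations. Weakened integrin binding is the likely explanation, but this comparison shows only that attachment depends on Mg²⁺.
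7. Pilot 1.2, 0.6, 0.3 and 0.1 mM, because no safe minimum is established. Assess attachment, viability and basal PYY release at each level.
8. If no reduction is tolerated, try modest KCl depolarization to relieve the block. Give controls the same KCl, since it triggers secretion itself.

Remaining Mg²⁺ can still block many channels, so a flat PYY response will not exclude functional receptors. The murine GLUTag line tolerates Mg²⁺-free buffer and is a fallback for GLP-1 work, but it cannot answer a question about pig PYY. Stay with the crypts and run the assay at the lowest Mg²⁺ level that keeps them attached, viable and secreting normally.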